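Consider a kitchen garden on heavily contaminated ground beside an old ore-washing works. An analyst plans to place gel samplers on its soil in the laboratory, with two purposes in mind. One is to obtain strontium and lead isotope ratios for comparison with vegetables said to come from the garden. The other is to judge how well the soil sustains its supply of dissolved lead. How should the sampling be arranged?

Assign a resin to each purpose before deploying anything: TK100 for the two isotope ratios, and Chelex for lead resupply.

Chelex is unsuitable for strontium, reading roughly 5–30 times lower. TK100 matches plant strontium isotope ratios after column purification, though it does not predict how much strontium the plant contains. Both resins match crop lead isotope ratios in heavily contaminated soil, but this needs checking where lead sources are mixed.

It is tempting to take resupply from the isotope samplers too. However, TK100 gives lead concentrations about three to ten times those from Chelex in such ground. Local acidification is the probable cause, with method and run differences possibly contributing. Anyone wishing to use those concentrations, or to blame the resin for them, must first calibrate both samplers in a stirred, pH-buffered lead standard, then pair them in soil and measure pH at their faces.

The analyst should therefore prepare two sets, taking the isotope signature from TK100 and estimating resupply as the Chelex concentration divided by the soil solution concentration.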